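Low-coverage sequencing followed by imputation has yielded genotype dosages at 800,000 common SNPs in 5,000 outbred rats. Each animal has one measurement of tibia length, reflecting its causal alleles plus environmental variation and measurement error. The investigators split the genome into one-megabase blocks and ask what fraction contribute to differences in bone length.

If each of W blocks contributes with probability P, a uniform prior and w included blocks give Beta(1 + w, 1 + W − w). Thus P follows the inclusion count.

With a common effect variance, surplus markers can apparently fit noise, driving w towards W. With block-specific variances, near-zero variance imitates exclusion, so P barely leaves its start.

Causal positions, however, are independent of marker density. Therefore estimate P with a common variance on about 50,000 evenly spaced SNPs, then fix it when fitting all dosages. Real-trait recovery is untested, so check using simulated traits on these genotypes.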